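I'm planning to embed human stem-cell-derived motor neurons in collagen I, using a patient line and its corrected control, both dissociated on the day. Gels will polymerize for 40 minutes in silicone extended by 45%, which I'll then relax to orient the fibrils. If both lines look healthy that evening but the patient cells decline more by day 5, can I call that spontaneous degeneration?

Both lines will have been shortened inside an already solid material. Solids convey forces that liquids relieve by flowing, so a later decline could be a delayed response to injury.

With embryonic hippocampal neurons, relaxing a 50% stretch after collagen sets kills most within three days despite good early staining, probably through mechanical stress. For your cells this is only a suspicion, but you could be mistaking greater sensitivity to compression for spontaneous disease.

Release before the gel sets, since timing matters more than strain in the hippocampal cultures. Start with about five minutes at room temperature, adjusting to the first short fibrils, then warm to 37 °C for 30 minutes. Run both lines with early release, late release and no stretch, and score survival on day 5. A spontaneous defect should persist in the early and unstretched gels, while a gap confined to late release would implicate the casting.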